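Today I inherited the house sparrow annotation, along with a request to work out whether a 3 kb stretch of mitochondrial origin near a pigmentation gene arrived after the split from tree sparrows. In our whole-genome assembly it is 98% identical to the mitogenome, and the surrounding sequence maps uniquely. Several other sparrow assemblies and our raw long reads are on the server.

Good flanks tell me where it sits, but the assembler may have filled its interior with real mitochondrial bases. If the truth is nearer 90%, I would make it about five times too young.

I will pull the same locus from the independent assemblies by its flanks and score every copy against one doubled mitogenome. Matching identities would support ours, which may well be right. If ours is several points higher, or I find no other copy, I will rebuild it from long reads anchored in the flanks. Until something corroborates it, it gets no date.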